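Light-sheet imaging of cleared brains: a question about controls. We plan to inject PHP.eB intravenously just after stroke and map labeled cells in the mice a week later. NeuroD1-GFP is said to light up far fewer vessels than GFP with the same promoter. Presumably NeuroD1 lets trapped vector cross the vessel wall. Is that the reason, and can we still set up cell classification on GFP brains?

The endothelial share does fall, from roughly half of labeled cells to around 1%. Restored crossing is a hypothesis; weaker GFP production could also hide vessels.

1. Give each construct to about three stroke mice at your intended dose, route and time, because matching capsid and promoter does not ensure matching labeling.
2. On day 7, stain matched lesion regions for GFP, CD31, NeuN and NeuroD1 to identify labeled cells.
3. Include healthy GFP mice to expose the injury's contribution.

Build the classifier only once you have brains from both constructs.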